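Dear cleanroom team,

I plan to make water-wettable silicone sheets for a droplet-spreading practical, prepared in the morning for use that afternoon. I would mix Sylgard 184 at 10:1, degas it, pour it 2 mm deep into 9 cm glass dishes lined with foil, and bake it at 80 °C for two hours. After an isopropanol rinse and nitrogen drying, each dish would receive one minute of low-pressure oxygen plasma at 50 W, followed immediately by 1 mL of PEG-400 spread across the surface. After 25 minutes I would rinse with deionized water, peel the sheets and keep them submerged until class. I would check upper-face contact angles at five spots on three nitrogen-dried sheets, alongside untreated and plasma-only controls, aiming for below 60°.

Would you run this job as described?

Plasma wetting treatments depend on a cured silicone face that oxygen species can reach and convert into a thin, silanol-rich skin, so I first check that your sheets offer one. Sylgard 184 at 10:1 should cure well in two hours at 80 °C, and neither glass nor aluminum foil inhibits its catalyst. The foil covers the underside, but you are treating and measuring the upper face. A wide, shallow dish should shield very little of that face at low pressure, and one minute at 50 W is an ordinary dose.

My next concern is hydrophobic recovery, since a 2 mm slab holds plenty of mobile siloxane that can migrate back to the surface. That would matter for days of storage in air. Here, the fresh surface goes immediately under a polar liquid and then under water, which favors keeping polar groups exposed. You need only a few hours, and freshly oxidized silicone starts far below 60°, leaving a generous margin.

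I also wonder about the PEG. One milliliter over a 9 cm dish gives a layer roughly 0.15 mm deep, enough for full coverage. At room temperature I would expect mostly adsorption, with little covalent attachment, so much of it may wash away. However, your target does not require a permanent graft, because the oxidized surface is wettable by itself. Leftover PEG could dissolve into test droplets and alter their spreading, but rinsing and hours of immersion should remove the loose material. Your plasma-only control will show whether the PEG adds anything. Peeling might put fine cracks in the oxidized skin, although ordinary handling is unlikely to undo wetting across a whole droplet, and your five-spot measurements would reveal serious patchiness.

I would run the job as described. I am fairly confident that the risk of the upper faces exceeding 60° by the afternoon is low, and your planned check directly measures the property the class needs.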